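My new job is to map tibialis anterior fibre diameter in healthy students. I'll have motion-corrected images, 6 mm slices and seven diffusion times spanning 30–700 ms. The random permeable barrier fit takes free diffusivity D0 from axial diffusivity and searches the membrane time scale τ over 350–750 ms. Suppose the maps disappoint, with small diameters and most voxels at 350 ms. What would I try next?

Leg movement is everyone's first suspect, but the images will already be corrected for it. I'm more interested in what the fit is forbidden to change, because a mistake there gets paid for by whatever can still move. In cell lineage work, freezing a crude family tree and refitting its dates can greatly inflate growth, possibly because the dates must accommodate misplaced cells.

My frozen piece is D0, and axial diffusivity probably sets it too high. That drives τ to its floor, diameter down and permeability up, so I'd be describing thin, leaky fibres of my own making.

I'll first fit all three parameters to region-averaged radial diffusivity. The cohort's ratio of fitted D0 to axial diffusivity above 50 ms should be near 0.9, and I'll scale each student's axial value by it. Keeping τ bounded around the regional estimates, I'll see whether the pile-up clears. Even random parameters give believable maps, so I'll check diameters against the regional fits, and leave permeability uninterpreted, since it mostly echoes D0 and my bounds.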